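It would be easy to blame a slow-starting yeast culture on a poor inoculum. At neutral pH, though, even moderately strong citrate-phosphate buffer produces a long lag, for unknown reasons. What I take from this is only a pattern: the ingredient that keeps conditions steady can itself shift the result.

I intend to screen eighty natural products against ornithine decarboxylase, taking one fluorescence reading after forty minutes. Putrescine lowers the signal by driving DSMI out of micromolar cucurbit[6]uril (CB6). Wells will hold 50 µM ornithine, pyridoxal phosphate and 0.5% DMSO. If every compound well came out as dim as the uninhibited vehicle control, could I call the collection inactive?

I have a similarly unquestioned additive in every well, and at high enough concentration slight side effects stop being slight. DMSO, at 70 mM, occupies the buffer's position in the yeast story. Since dimness is my evidence of activity, anything else that dims the reporter could disguise a real inhibitor as a failure.

Here the reason is known: DMSO displaces DSMI from CB6. Half the signal goes at around 0.056% and about 90% at my level, so agreement with the vehicle control would prove little. I need about 0.005% or less when I read. I'll incubate without reporter, dilute 100-fold into CB6/DSMI, and verify with standards that 0.5 µM putrescine or less is detectable. A dim sample will count as uninhibited only if its enzyme-free partner is bright.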